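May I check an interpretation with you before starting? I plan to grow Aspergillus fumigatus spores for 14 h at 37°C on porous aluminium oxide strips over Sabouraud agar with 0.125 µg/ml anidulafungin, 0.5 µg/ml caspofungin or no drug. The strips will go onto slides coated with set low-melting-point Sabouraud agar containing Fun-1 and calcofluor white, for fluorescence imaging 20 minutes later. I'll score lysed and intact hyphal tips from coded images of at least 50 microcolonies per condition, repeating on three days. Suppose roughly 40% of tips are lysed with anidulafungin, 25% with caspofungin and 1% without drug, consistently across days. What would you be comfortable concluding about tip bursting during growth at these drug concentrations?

Echinocandins block glucan synthesis where new wall is being laid down, so turgor bursting the growing tips is just what their mechanism predicts. Your drug-free colonies go through the same transfer and staining and show only 1% lysis, so the procedure does very little to healthy tips.

I do wonder about the calcofluor white, since it binds chitin and can disturb wall assembly, and drug-weakened tips could be more vulnerable than the controls. To change the conclusion, though, it would have to cause most of the lysis you see, bursting within 20 minutes tips that had stayed intact while growing on the drug. Its damage depends largely on continued growth in an inhibitory amount of dye, and these stunted hyphae will make little new wall in that time, compared with what they made during 14 hours on the drug. They also stay on their strip over set Sabouraud agar, so there is little osmotic or mechanical shock. The stain might finish off a few fragile tips, but it is an unlikely source of 25–40% lysis.

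With coded scoring and agreement across three days, I would be comfortable concluding that both drugs cause substantial tip bursting during growth: roughly 40% of tips at 0.125 µg/ml anidulafungin and 25% at 0.5 µg/ml caspofungin, against about 1% without drug.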